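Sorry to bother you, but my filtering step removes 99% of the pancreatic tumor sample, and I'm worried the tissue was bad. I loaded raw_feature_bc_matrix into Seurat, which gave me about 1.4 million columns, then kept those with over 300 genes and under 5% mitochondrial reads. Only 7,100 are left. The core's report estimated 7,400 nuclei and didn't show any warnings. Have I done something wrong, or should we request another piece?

You haven't done anything wrong, and nothing here suggests you need another piece. The raw matrix includes every barcode detected, and almost all of those 1.4 million are empty droplets containing a little background RNA. Losing 99% of them is expected. The comparison that matters is your 7,100 against the core's 7,400, which is about 96% and very good agreement.

I would load filtered_feature_bc_matrix instead, since it contains only the barcodes Cell Ranger called as nuclei, and apply the same filters. You should end up with a similar number. Keep the raw matrix, because SoupX uses the empty droplets to estimate background RNA. That is particularly useful in pancreas, where acinar transcripts such as PRSS1 can turn up in every cluster.

From there, check for doublets with scDblFinder, expecting roughly 3 to 6% at this yield depending on the chemistry, and carry on with normalization and clustering. It is also worth confirming that your mitochondrial percentages aren't all exactly zero. They should be low in nuclei, but all zeros usually means the gene pattern didn't match, and for human data it should be "^MT-".

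When you write up the methods, report the called nuclei as your starting count, followed by the number that passed QC.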